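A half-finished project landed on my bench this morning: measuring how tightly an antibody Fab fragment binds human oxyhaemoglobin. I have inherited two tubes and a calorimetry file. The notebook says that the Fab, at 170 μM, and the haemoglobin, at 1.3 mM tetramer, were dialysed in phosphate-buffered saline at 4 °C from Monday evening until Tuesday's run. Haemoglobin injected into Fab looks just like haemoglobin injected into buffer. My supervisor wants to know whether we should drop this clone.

Monday night is what bothers me. Such concentrated oxyhaemoglobin, with no reductant present, may have produced enough peroxide and superoxide to disable the interaction. Rerunning these tubes at another temperature would leave that doubt untouched, so I am marking the result inconclusive.

Ordinarily I would dialyse new samples with 1 mM β-mercaptoethanol. However, a Fab has disulphides that I want to preserve, so I will avoid the concentrated overnight step altogether.

I will obtain fresh Fab and haemoglobin, gel-filter them into identical buffer, and go directly to the instrument. The syringe will contain 600–800 μM Fab and the cell 20–40 μM haemoglobin. From those heats I will subtract a Fab-into-buffer titration. If the Fab will not concentrate that far, I may fall short of saturation.

Oxidation is only the likely mechanism, and I do not know how general the problem is. Comparing old and new haemoglobin with an established binder should help me check. If the fresh Fab run is also featureless, I will try a second temperature and a pull-down before abandoning the clone.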